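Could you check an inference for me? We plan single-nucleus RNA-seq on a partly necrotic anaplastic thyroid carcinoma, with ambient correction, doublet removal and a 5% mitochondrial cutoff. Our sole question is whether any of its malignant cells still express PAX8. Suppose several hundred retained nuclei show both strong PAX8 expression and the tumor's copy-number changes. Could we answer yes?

Your cutoff rejects candidates unseen, and such rules can shut out a whole class of real cases. Testing brain responses only at a tone's central frequency, for instance, misses listeners who respond only at a neighboring one. In tumors like yours, tissue dying in the patient can yield mitochondria-rich nuclei, many malignant, so a census needs a ceiling near 50%, followed by clustering and tissue evidence.

For that loss to mislead you, though, your claim must depend on what was removed, as a proportion or a claim of absence would. You are asking whether something exists. You may well lose most of your nuclei, but restoring them could not cancel the positive ones in hand. Keep the 5% cutoff and, given that result, conclude that some malignant cells in this tumor express PAX8.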